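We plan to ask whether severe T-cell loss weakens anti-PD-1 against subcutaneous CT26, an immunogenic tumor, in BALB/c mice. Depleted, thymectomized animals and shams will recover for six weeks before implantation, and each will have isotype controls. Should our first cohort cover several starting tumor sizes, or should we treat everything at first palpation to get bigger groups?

Surgical stress is the usual objection, but sham operations and six weeks of recovery cover that. Consider instead that one option tests a single, low level of difficulty. Weak and strong systems can both pass an easy test and both fail a hard one, so they separate only in between.

Your remaining T cells might suffice against tiny tumors, making depletion look harmless. That can happen with just-palpable MC38 in C57BL/6 mice, where anti-PD-1 alone can conceal severe lymphopenia. For CT26 it is only a suspicion.

Check it by taking the first option, with both hosts at each size and 100–200 mm³ included. Even with MC38, laboratories get mixed responses in that range. If small tumors respond in everyone and large ones in no one, pilot chemoradiotherapy before the antibody. In MC38, 12 Gy locally plus 4 mg/kg cisplatin, two days ahead, can leave only the shams benefiting. Verify that your strain tolerates this and that shams gain clearly from anti-PD-1 before scaling up.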